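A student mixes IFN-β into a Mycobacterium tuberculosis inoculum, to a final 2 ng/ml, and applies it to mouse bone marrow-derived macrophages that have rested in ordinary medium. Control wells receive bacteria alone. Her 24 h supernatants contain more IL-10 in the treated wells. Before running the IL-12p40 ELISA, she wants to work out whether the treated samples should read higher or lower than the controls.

Each reading reflects secretion accumulated since infection, which depends on the cells' state when they met the bacteria. Had they already spent 8–12 h in IFN-β, IL-12p40 could rise despite extra IL-10. Here the cytokine arrived in the inoculum, so there was no earlier exposure and the usual reasoning holds.

IFN-β raises IL-10, IL-10 restrains IL-12p40 production, and less p40 accumulates. Some suppression also occurs without IL-10. Therefore R = treated concentration / infected control concentration should fall below one. She should expect lower readings and run the ELISA as planned.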